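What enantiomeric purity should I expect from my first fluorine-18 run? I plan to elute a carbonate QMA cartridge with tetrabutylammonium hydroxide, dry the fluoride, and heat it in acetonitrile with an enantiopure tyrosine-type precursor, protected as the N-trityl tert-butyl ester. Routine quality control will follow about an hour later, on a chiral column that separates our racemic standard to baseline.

Best answer: The usual worry is that one enantiomer could hide under the other, but your baseline separation takes care of that.

More interesting is that you are heating a molecule with a second sensitive site, and such steps can produce forms you never intended. For racemization, base probably has to reach and remove the alpha proton. An N-Boc methyl ester comes out nearly racemic, even with tosylate replacing hydroxide, and conditioning the cartridge with bicarbonate only makes the tosylate eluate more basic.

Your precursor, however, is the N-trityl tert-butyl ester. Those bulky groups probably shield the proton, and trityl should acidify it less than Boc does. Tyrosine-type precursors protected this way keep their configuration even with hydroxide, so expect better than 99% enantiomeric excess. Keep your eluent and run the synthesis and routine quality control as planned.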